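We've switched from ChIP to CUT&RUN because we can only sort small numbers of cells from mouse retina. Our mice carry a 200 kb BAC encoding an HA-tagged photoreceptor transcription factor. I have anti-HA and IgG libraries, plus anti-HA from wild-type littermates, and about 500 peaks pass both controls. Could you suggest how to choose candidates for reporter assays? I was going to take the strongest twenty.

Pull every peak within the BAC's full source coordinates out of your ranking. CUT&RUN fragments from the transgene also map to the native locus, so extra copies can lift background into convincing peaks. Littermates lack those copies, and sparse IgG coverage may not compensate. Find the motif using peaks elsewhere, and reconsider an excluded candidate only with separate evidence, such as a strong, locally uncommon motif at a sharp summit. The effect's size in CUT&RUN is uncertain, so check whether your calls bunch between the clone's ends.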